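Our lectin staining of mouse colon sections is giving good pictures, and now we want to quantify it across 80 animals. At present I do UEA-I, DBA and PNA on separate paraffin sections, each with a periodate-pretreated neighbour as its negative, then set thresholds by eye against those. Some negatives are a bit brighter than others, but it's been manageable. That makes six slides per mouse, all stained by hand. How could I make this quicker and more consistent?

Combine the three lectins on one fluorescent slide per mouse, and drop the individual periodate negatives. Their variation feeds straight into your thresholds, because oxidation can be incomplete and can itself alter background. Some inner sugars also resist periodate and may become more accessible, so it could lower one lectin's staining while raising another's. Competing sugar is a better test of specificity.

1. Choose three well-separated, directly conjugated fluorophores, putting the weakest lectin in far red. Start at 5 to 10 µg/mL each for an hour in Tris-buffered saline with 1 mM calcium and a carbohydrate-free blocker, then add DAPI. Compare the mixture with single stains on three mice to check for competition and bleed-through.

2. Run specificity controls once per batch, preincubating with 0.2 M fucose for UEA-I, GalNAc for DBA and galactose for PNA.

3. Stain about 20 slides at a time from one master mix, ideally in coverplate racks. Spread experimental groups across batches and include a section from the same reference block in each.

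4. Scan at fixed, nonsaturating exposures. Set one threshold per lectin from the pilot controls and apply it blind in QuPath, using the reference to flag batches needing a repeat.

5. Measure positive area and intensity within the epithelium, excluding luminal contents, and report one value per mouse for each. Match the colon region carefully, because staining changes markedly along its length.

That takes you from 480 slides to about 100. If the lectins interfere or you only have brightfield, put three sections on each slide and separate them with a hydrophobic pen.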